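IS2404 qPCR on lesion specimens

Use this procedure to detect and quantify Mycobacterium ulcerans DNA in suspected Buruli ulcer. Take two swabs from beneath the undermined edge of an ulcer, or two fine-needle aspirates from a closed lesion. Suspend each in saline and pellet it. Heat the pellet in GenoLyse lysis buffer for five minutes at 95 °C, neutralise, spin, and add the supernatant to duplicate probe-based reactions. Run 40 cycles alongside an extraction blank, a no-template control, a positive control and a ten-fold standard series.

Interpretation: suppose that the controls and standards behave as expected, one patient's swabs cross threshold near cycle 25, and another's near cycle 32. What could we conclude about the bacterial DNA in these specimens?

The first thing to check is whether the extraction suits these specimens. GenoLyse was designed for mycobacteria in material such as processed sputum. It relies on the bacilli pelleting, on hot alkali opening their waxy walls, and on the crude extract being clean enough to amplify. M. ulcerans in lesions is largely extracellular and clumped in necrotic tissue, so it should pellet with the debris and lyse much like its relatives. Some free DNA will be discarded with the saline, but recovery would have to differ about a hundred-fold between patients to explain your gap, which is unlikely.

Blood and pus can inhibit PCR, and clean standards would not reveal that. However, pelleting removes much of the soluble material, and only a small volume of extract enters the reaction. A delay of a cycle or two is plausible, whereas seven cycles with a normally shaped curve is much less so. Inhibition would also leave both positive calls intact. If the exact ratio matters, a ten-fold dilution should shift each result by roughly 3.3 cycles.

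IS2404 occurs at roughly 200 copies per genome, so target copies are not bacterial counts. Variation between strains is far too small to account for this difference, though you need to know whether your standards are expressed as insertion copies or genomes.

With clean blanks and agreeing duplicates, both specimens are positive for IS2404, which supports M. ulcerans infection in clinically suspected lesions. The cycle 25 extract contains roughly a hundred times more target than the cycle 32 extract: seven cycles corresponds to 128-fold at perfect efficiency and about 90-fold at 90% efficiency. You can read absolute amounts from the curve, provided that it spans both values. These figures describe the DNA recovered by the swabs, and do not establish viability, total lesion burden or disease severity.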